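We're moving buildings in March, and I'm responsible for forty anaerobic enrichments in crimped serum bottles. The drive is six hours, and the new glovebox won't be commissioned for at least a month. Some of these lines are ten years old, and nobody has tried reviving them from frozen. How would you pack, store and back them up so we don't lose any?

I'd move them as live cultures at room temperature, in duplicate, with frozen stocks as insurance. Well-sealed bottles will easily last the drive and the month, and you can feed and transfer by syringe without a glovebox. Have an N2/CO2 cylinder, regulator and gassing line working on arrival.

- Start freezing now, while you have the glovebox. Concentrate active cultures anoxically, keeping any solids, and resuspend in reduced medium with 15% glycerol or 5% DMSO. Store at least three sealed vials per line at −80 °C, no more than half full.
- Test revival before March, starting with the irreplaceable lines, and judge it by substrate use. Wash out the cryoprotectant, since either can feed the wrong organisms. If revival fails, try the other one and keep extra live bottles.
- Make two fresh 10 to 20% transfers per line about four to six weeks ahead, earlier for slow growers, using new thick butyl stoppers. Confirm activity and keep the parents.
- Leave one set with a nearby colleague, or send it on another day. Split the frozen stocks between sites too.
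- Vent high pressures, leaving a slight overpressure. Bag each bottle and pack it upright in dividers with absorbent, inside an insulated box with a temperature logger. Carry frozen stocks separately on dry ice, in a vented box outside the passenger compartment.

Ask your safety office about transport rules early, particularly for hydrogen, sulfide or solvents, and keep the boxes out of a cold van overnight.

On arrival, check for cracks, loose crimps and pink resazurin. Flush and re-reduce any oxidised bottle, then transfer it promptly. Keep one set at its usual temperature and the parents dark and unfed, at about 15 °C or at 4 °C if they're known to tolerate it.

Take three months' worth of bottled, reduced medium, because commissioning often slips, and discard nothing until each line has grown through two transfers in the new building.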